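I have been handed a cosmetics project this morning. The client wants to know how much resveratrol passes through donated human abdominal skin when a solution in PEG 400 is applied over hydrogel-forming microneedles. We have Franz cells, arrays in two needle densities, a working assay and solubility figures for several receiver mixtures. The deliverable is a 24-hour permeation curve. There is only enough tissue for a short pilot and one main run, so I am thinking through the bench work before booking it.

Above all, I must clamp a rigid open grid over each array before any solution goes in. These needles get their water from the skin and hardly swell in PEG 400. If I just rest a mesh weight on them, they may come out unswollen, and I will have spent scarce tissue on cells that deliver nothing.

I will dermatome the skin to about 350 µm and fix it under a steel spacer ring, 0.5 mm thick, which gives the array space to expand. With dental wax underneath, I will push the array in for 30 seconds, using a flat syringe plunger if my thumb will not fit. Next comes the grid, a steel disc 28 mm wide and 0.5 mm thick with roughly 60 mm² of central openings. Either round holes or a cross should do. The donor sits on that, and the clamp fastens everything to the receiver. Only then do I add about 1 mL of formulation and seal the top.

The receiver needs enough co-solvent for sink conditions, probably 5–30%, which I will settle from our solubility figures. My first sample must be taken within 15 minutes because delivery may begin almost immediately. Solution will also touch the surrounding skin, so I will measure that contribution in needle-free cells.

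I should check insertion depth before favouring the denser array, as crowded needles can penetrate much less deeply without delivering more.

When I open each cell, I want to see swollen, embedded needles and a complete pattern of holes after methylene blue staining. A blank receiver with only an imprint and unswollen needles tells me the array came out, and says nothing about resveratrol's permeability.

These dimensions rest on limited work with one hydrogel on piglet skin. I will use the pilot to see whether the spacer suits our backing, its swelling and human tissue.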